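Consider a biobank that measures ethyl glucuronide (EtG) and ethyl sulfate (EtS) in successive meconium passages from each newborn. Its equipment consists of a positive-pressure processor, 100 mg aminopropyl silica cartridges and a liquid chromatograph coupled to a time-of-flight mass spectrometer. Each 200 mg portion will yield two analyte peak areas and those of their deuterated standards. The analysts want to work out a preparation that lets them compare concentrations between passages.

A peak area is roughly the amount present, multiplied by recovery and ionization response, plus any overlapping background. Meconium components can alter the response and add background. Reasoning from pKa addresses only recovery, so we must follow three things on the sorbent: EtS, EtG and the impurities.

Ammonia removes the sorbent's positive charge. In methanol, all three then leave together. In acetonitrile, EtS leaves while the other two remain, plausibly held by hydrophilic interactions. The solvent therefore supplies the first separation.

The remaining pair would emerge together in 5% methanolic formic acid. After the ammonia treatment, however, 1% moves the impurities while sparing EtG, and 3% releases EtG. Acid concentration supplies the second separation, and the procedure follows.

1. Disperse the portion with its deuterated standards in 0.5 mL methanol, add a full 1 mL acetonitrile to protect recovery, and centrifuge.
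2. Prime the bed with 1 mL each of methanol and 1% aqueous formic acid, in that order. Load, rinse with 1 mL methanol, and dry for 3 minutes.
3. Recover EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
4. Run 1 mL of 1% formic acid in methanol and then 1 mL methanol to waste. Dry for another 3 minutes.
5. Recover EtG in a second tube with 1 mL of 3% formic acid in methanol.
6. Evaporate the tubes individually at 50 °C under nitrogen, since the mixed liquids would yield ion-suppressing ammonium formate. Reconstitute in 100 µL of 0.1% aqueous formic acid.

Because the argument depends on the concentrations of volatile reagents, prepare them fresh by volume. Some matrix effect survives, so make the calibrators in blank meconium.

The gain in cleanliness has not been quantified, and the acid window may shift with the sorbent. Confirm it on this processor by analyzing every fraction from spiked meconium, and lower the wash strength or volume if EtG escapes early.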